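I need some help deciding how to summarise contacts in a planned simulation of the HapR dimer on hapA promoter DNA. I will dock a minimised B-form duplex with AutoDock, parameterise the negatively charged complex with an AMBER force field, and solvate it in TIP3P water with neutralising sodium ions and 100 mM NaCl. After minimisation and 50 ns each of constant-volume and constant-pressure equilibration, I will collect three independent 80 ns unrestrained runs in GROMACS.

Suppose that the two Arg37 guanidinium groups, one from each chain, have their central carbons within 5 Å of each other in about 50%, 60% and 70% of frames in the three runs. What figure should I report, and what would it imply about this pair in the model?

Two positively charged side chains sitting together can look like an artefact, particularly when each would be expected to seek the DNA backbone. Guanidinium, however, is flat, carries delocalised charge and is poorly hydrated on its faces. Two such groups can stack with their central carbons roughly 3.5–4.5 Å apart, while water, carboxylates or phosphates satisfy their edges. Salt and nearby DNA further offset the repulsion. A 5 Å cutoff therefore captures a physically reasonable contact, although its exact population depends on the force field.

A second question is whether the pair merely remembers its starting position. Each arginine experiences minimisation and 100 ns of equilibration before being counted, followed by 80 ns of free motion. Water and ions rearrange over picoseconds to nanoseconds, and exposed side chains typically change rotamer within roughly nanoseconds to tens of nanoseconds. The pair also spends 30–50% of every run outside the cutoff, so it is not locked together. Memory would matter if each run began in contact and then separated for good, which a distance trace would reveal, but nothing given suggests this. Slower rearrangements of the docked complex may remain unsampled, so the result applies to this binding pose.

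The figure to report is a contact occupancy of 60% ± 10 percentage points (mean ± SD of three 80 ns runs), together with the individual values and the criterion of an interchain CZ–CZ distance within 5 Å. In the model, the two Arg37 side chains form a frequent but not permanent contact across the dimer interface, consistent with like-charge guanidinium pairing. Calling it stacking would additionally require the angle between the planes, and occupancy alone does not show that the contact stabilises the dimer or DNA binding.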